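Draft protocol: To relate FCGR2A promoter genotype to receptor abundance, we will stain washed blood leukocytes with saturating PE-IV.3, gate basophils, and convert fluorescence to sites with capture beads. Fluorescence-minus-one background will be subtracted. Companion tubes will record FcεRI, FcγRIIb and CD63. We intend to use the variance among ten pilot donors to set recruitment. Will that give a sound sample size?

Comments: The variance will come from a saturating stain of a scarce protein that sits beside an abundant near-twin. Wherever a reagent's selectivity is only relative, saturation can bring in the twin, and its variation between people becomes part of the measurement.

Here IV.3 can pick up FcγRIIb, which outnumbers IIa on resting basophils by roughly ten to one. Counts would run high, and the pilot's spread would partly describe the wrong receptor. You could recruit the wrong number of donors, or credit a IIb difference to IIa. Subtracting background won't help, as that tube contains no IV.3. Findings vary between labs, so build a check into the pilot and settle the staining before calculating anything.

1. Hold fresh cells on ice in azide buffer and add Human TruStain FcX. Confirm once that detection is similar without it.
2. In every IIa tube, in both pilot and full study, add unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL for about 15 minutes. Omit it when measuring IIb.
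3. Without washing, add IV.3 and gating antibodies for about 20 minutes, then wash cold.
4. Compare with a tube lacking 2B6. Blocking should bring B cells close to background and spare monocytes. Raise the dose if B cells stay positive.
5. Calculate sample size from the blocked basophil counts.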